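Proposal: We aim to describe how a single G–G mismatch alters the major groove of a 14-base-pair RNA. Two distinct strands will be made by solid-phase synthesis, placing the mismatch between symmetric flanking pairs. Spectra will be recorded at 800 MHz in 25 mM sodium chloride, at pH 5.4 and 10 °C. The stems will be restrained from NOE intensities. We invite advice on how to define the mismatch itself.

Review: Unlike the stems, the central site offers two like residues with no obvious reason to prefer one arrangement over its reverse. Sites of that kind often shuttle between conformers. Unless the shuttling is fast, it can broaden lines and break the usual link between a cross peak's apparent strength and the distance behind it.

Extending the stem procedure to the guanines would therefore bias the result towards anti. As they pass between syn–anti and anti–syn, the diagnostic syn H1′–H8 peak can dwindle to an ordinary size. The calculation would then present the wrong edge of one base to the very groove the authors want to describe.

I recommend adopting an exchanging Hoogsteen pair as the hypothesis. It accounts for weak NOEs together with two upfield iminos, one bonded to a carbonyl and the other exposed. No broadened intensity should become a distance restraint.

Because mismatch geometry can depend on sequence and conditions, the hypothesis needs testing in this duplex. The authors should resynthesise one strand with N1-methylguanosine at the mismatch and record aromatic carbon–proton correlations. A C8 displaced downfield by roughly 4 ppm, with an H1′–H8 NOE nearing the cytosine H5–H6 reference, would establish syn. Loss of the exposed imino with little other change would indicate that this state existed beforehand. Each orientation should then be modelled on its own, allowing trans α and γ torsions and a C3′-endo sugar at the syn residue.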